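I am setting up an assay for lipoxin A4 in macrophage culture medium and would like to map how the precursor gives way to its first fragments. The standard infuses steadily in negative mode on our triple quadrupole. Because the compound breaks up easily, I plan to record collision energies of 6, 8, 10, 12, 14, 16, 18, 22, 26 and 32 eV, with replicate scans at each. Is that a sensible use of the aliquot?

Yes, run it as planned. Crowding the low end can waste sample on a Q Exactive HF, where lipid mediator spectra are often flat below about NCE 18. You are using a triple quadrupole, whose setting directly controls the collision voltage, so that normalized-energy threshold does not carry over. Closely spaced low energies are the right way to follow early fragmentation here. Hold the gas pressure and source conditions constant, average your replicates, and plot each ion against energy, including the low points. Then choose each transition's energy near its maximum.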